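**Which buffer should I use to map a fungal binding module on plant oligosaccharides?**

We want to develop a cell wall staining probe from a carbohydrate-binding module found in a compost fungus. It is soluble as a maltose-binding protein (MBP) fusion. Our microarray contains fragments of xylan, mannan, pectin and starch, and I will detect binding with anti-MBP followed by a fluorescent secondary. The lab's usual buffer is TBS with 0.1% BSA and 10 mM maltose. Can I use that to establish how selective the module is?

**Best answer:** Swap the maltose for maltotriose, or your probe may appear to cross-react with starch. Although 10 mM maltose is roughly 10,000 times its Kd for MBP, the tag prefers the longer starch fragments on your slide and can remain on them. Maltotriose competes about six times as strongly.

1. Incubate the fusion for 15 minutes in your buffer made with 10 mM maltotriose, then apply it.
2. Include 10 mM maltotriose in both antibody solutions.
3. Add 1 mM maltotriose to all washes. Wash twice with 0.01% Tween-20 and once without, and spin dry at the end.
4. Process equimolar MBP alone, with and without competitor. Its starch signals should disappear with maltotriose, including on the longest chains. Confirm that your antibody still detects sugar-bound MBP.

That control matters because the recipe is unverified for TBS and sequential detection. If spots linger, raise the wash maltotriose or lower the protein concentration.

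Count hits only when all replicates are positive and the blocked tag is negative. Before claiming that the module ignores starch, retest without MBP or competitor, since maltotriose could inhibit the module too.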